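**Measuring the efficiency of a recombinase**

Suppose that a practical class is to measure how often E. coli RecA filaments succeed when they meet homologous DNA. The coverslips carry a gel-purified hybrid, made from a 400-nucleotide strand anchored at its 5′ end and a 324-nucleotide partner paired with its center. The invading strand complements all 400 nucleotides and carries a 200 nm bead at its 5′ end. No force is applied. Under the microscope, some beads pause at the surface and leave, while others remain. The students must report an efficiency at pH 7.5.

Count every encounter, including those that fail, and divide the number of wash-resistant tethers by that total. This ordinary calculation can be used with the materials supplied.

A redesign is called for when a short anchored target is paired all the way to both ends, because such DNA barely reacts in this assay at pH 7.5. Here, (400 − 324)/2 = 38 nucleotides are exposed on either side, and both stretches complement the invader. That is already within the recommended 35–40, so proceed as follows.

1. Preform the filaments at pH 7.5 with 2 µM RecA, 2 mM ATP and an ATP regeneration system.
2. Introduce them into the chamber and record for 15 minutes. Log each bead that lingers for more than 200 ms as an encounter.
3. Wash, count the surviving tethers, and divide by the encounters. A value of 10–20% is normal. It describes success per meeting and does not give the fraction of surface targets converted.
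4. Compare each survivor's Brownian motion with that of a fully duplex 400 base pair standard. Accept only matching tethers as products, and expect to reject about a third.
5. Repeat without RecA, with heterologous DNA, and with ADP replacing ATP. Each should give no more than a few percent. If capture without RecA is high, look for bare anchor strands left over from purification.
6. Verify displacement in another chamber with the bead on the outgoing strand. Bead release should clearly exceed that in the controls, with the gap widening over two hours.

To plan the session, divide the number of products wanted by (encounters per field × 0.15 × 0.65). This gives the number of fields. The two factors rest on limited evidence, so replace them with the class's own values after a pilot. Reports should also note that exchange on this substrate may begin by RecA-assisted annealing at an exposed end.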